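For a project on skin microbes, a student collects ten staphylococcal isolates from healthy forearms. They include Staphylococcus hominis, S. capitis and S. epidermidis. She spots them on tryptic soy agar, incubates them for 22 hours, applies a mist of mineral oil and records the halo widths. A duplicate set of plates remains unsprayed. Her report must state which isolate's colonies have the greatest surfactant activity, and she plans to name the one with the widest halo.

Question 1. Why might her choice be wrong, even with many replicates?

Answer. Different species can make different phenol-soluble modulins, and halos favor those that travel well. An isolate with a small halo may therefore have the most active colony extract. Replication leaves this bias intact. Poor solubility is the likely explanation, although it is unconfirmed and the frequency of misranking is unknown.

Question 2. How can she check her own isolates?

Answer. She should test all ten without requiring movement across agar. She scrapes each unsprayed colony into 500 µL of sterile water, vortexes for 10 seconds, and pipettes 20 µL onto flat Parafilm. After one minute she photographs the drop and measures its diameter. Water and 1% SDS are the controls, and wider drops mean more activity. Both assays should cover at least three independent cultures.

Question 3. What should she report if the assays pick different winners?

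Answer. She should retest those isolates and give both rankings without averaging. The drops answer her question about activity recoverable from the colony, while the halos describe reach across the surface.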